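A control with activity of its own distorts every effect measured against it. When it pushes the same way as the treatment, the effect looks too small.

In leukaemia research, the compound PIR3.5 is supposed to reveal the background toxicity of a related kinase inhibitor. In certain cell lines it inexplicably kills more than the inhibitor, so it gives a badly inflated background.

In binding assays, non-infectious particles lacking a target protein serve as blanks for capture by engineered bacteria. These blanks can be sticky themselves, probably through sugar-bearing proteins, so subtracting them erases some real capture.

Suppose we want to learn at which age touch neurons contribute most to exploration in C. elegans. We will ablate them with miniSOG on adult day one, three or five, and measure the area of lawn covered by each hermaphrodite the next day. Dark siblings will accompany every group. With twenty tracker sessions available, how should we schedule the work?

The schedule depends on a reference that is assumed to be inert.

| Part | Leukaemia | Capture | Worms |
|---|---|---|---|
| Treatment | Inhibitor | Target-bearing particles | Ablation |
| Comparator | PIR3.5 | Blank particles | Dark carriers |
| Its own effect | Killing | Sticking | Possible slowing |

If dark carriers explore less, the neurons' contribution will be understated, perhaps unequally across ages, and we could pick the wrong peak. A competing sugar reduces the particles' stickiness, but no equivalent fix is known here.

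MiniSOG in touch neurons can impair crawling without light. Its cause is unknown and labs' findings conflict, so spend the first sessions comparing dark carriers with background-matched noncarriers at each age. Use undisturbed hermaphrodites on food, and include a mec-4 mutant to confirm that the assay detects reduced movement. If carriers lag, try a lower-expression or independent line. Then spread the remaining sessions evenly across ages, running carriers and noncarriers, lit and unlit, together in each.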